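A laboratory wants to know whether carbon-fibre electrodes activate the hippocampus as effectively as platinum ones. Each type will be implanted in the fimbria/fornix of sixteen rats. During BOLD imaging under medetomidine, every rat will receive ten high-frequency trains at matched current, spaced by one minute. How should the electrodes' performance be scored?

Any score assumes something about what is being averaged. Here a graded quantity, response size, may sit on top of an all-or-none event. Wherever such an event alters subsequent readings, a difference in its frequency looks like a difference in size.

With these trains, the event is a prolonged first hippocampal response, probably caused by afterdischarges. It occurs in about half of sessions and is followed by larger late responses. If the two states differ by D, and the groups contain fractions p1 and p2 of prolonged sessions, pooling shifts their difference by (p1 − p2) × D. Either electrode could win by luck.

The solution is to classify by the first response and compare like with like. Normalize each hippocampal trace to its initial baseline, preserving sustained elevations. With electrode type hidden, place a cutoff between the two clusters of recovery times. Score each rat by its mean response to trains five to ten, each measured against the preceding 12 seconds, and fit amplitude ~ electrode × state. Check that splitting reduces the spread and that borderline sessions do not decide the outcome. Finally, tabulate the states and the overall comparison, since one electrode may really provoke prolonged responses more often.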